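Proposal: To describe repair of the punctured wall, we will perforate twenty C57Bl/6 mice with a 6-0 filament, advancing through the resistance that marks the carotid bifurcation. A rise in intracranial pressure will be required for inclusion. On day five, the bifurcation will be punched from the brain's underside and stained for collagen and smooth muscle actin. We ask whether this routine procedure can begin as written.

Review: Failed induction is adequately covered by the pressure criterion.

My reservation is that touch alone locates the wound. A stiff probe can catch at any turn along its way, and pushing harder may drive it through the wall at that point.

The resistance here may come from the sharp bend where the internal carotid enters the skull. C57Bl/6 punctures usually appear in this proximal segment, and the bend is the probable reason. Your punch would then contain wall that was never torn, which could pass for flawless healing.

Two amendments are needed. First, map exits in freshly euthanized mice with the filament left in place, repeating this if you change strain or filament size, as either may shift the site. Second, replace the punch with a dissection that starts flush with the carotid canal's inner opening, under direct vision, and ends beyond the bifurcation. Section from the canal end, and score repair only at an identified lesion.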